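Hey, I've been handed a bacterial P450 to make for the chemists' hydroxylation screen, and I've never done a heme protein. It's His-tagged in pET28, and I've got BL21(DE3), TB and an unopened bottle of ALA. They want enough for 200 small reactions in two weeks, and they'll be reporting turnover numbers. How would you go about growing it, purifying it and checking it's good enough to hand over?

I'd grow two litres now, leaving week two for a repeat. Two hundred 200 µL reactions at 1 µM need only 40 nmol, about 2 mg. Ask today about redox partners, since most P450s need them as well as NAD(P)H.

Grow 500 mL of TB with 50 µg/mL kanamycin per 2 L flask at 37 °C to an OD600 near 0.8. Cool to 22 °C, add 0.5 mM ALA and 0.2 mM IPTG, and shake for 20 hours. Lyse in 50 mM phosphate, pH 7.5, with 300 mM NaCl and 10% glycerol. Load onto nickel resin, wash with 20 mM imidazole and elute the red band with 250 mM. Desalt promptly, because imidazole binds the heme and inhibits turnover.

Check a gel and look for a Soret peak near 417 nm. Then measure a dithionite-reduced CO difference spectrum, handling CO in a hood. Divide A450 minus A490 by 0.091 for micromolar P450 in a 1 cm cell. Give the chemists this concentration, since total protein includes inactive enzyme and understates turnover numbers. A large 420 nm peak suggests damaged enzyme, so regrow cooler. Without CO, use a pyridine hemochrome assay, noting that it counts inactive heme too.

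Flash-freeze single-use aliquots, store at −80 °C, and test a thawed one on a known substrate before handing over.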